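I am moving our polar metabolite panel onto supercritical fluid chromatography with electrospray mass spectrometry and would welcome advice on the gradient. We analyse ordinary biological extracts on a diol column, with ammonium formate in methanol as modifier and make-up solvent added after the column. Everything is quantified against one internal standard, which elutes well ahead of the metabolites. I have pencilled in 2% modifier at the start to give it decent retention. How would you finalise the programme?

Each area you record is the ion current summed while a compound passes through the spray, so it reflects how steady the spray was during those seconds. When the effluent is mainly CO2, the spray may pulse, make-up notwithstanding. Your standard could thus appear exactly on time with an unreliable area, and pass that error to the entire panel.

Let the earliest metabolite decide where you begin. Scout up to 50% modifier, work out the percentage at which it elutes after subtracting the gradient delay, and begin a few points lower. A metabolite needing 14% suggests 10%.

Treat that setting as provisional, since it has had little testing across instruments. Run about six spiked-matrix injections there and six at 2%, comparing relative standard deviations for standard areas, metabolite areas and ratios. Suspect pulsing if only early peaks scatter.

Keep the higher start provided the first metabolites still separate. Should the standard slip into the solvent front, or dividing by it add noise, pick one that elutes within the panel, isotope-labelled if your extracts contain the compound.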